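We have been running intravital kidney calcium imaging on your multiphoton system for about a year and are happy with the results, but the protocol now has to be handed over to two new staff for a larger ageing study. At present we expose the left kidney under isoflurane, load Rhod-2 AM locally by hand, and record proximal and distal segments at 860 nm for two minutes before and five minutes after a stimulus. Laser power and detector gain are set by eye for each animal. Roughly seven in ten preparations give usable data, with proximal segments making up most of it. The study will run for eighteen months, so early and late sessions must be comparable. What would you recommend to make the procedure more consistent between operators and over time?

The most useful change is to stop setting power and gain by eye. Choose values from your best recordings, fix the gain and depth range, and specify power in milliwatts at the objective. Measure that power and image a stable fluorescent reference each imaging day and after servicing. Keep 860 nm, but extend the baseline to five minutes to match the response window, since collecting duct cells can fire spontaneously. Check that the signal stays stable throughout.

Next, standardise loading. Use aliquots from one dye lot, stored dry and frozen, with a fixed concentration, volume, site and waiting time, ideally delivered by pump. Injection under the capsule loads proximal tubules but barely labels collecting ducts, which may partly explain your mostly proximal data. If you need ducts, pilot micropuncture into a distal tubule or adjacent interstitium, checking that their own cytoplasm brightens. Log temperature, isoflurane level and blood pressure, and deliver the stimulus by pump too.

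Write down acceptance criteria beforehand, covering capillary flow, motion, baseline signal and response to a final positive control. Report change relative to baseline, and set a quota of distal segments per mouse, analysed separately. Rhod-2 can accumulate in mitochondria, so keep reference images of acceptable loading.

Film your current operator, then have each newcomer do about five supervised preparations and reach your usual success rate before collecting study data.

Above all, avoid confounding age with date. Stagger the cohorts or include young controls in every block, and have both operators image every age. Pilot a few old mice first, since their autofluorescence is higher and anaesthetic tolerance lower, and budget for at least your present 30% loss.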